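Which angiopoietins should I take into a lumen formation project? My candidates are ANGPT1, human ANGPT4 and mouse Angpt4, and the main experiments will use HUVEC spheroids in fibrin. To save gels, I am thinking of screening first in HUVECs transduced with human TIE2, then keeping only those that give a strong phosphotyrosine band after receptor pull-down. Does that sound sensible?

That filter would probably cost you mouse Angpt4. Its band is relatively faint, but it activates TIE2 at cell-cell contacts and enlarges spheroid lumens, somewhat less than human ANGPT4 does.

Before dropping anything, put 500 ng/ml on confluent transduced monolayers for one hour, keeping an unstimulated well and using ANGPT1 as the positive control. Immunostain phospho-Tyr992 TIE2 together with total TIE2. Draw around a few hundred junctions per treatment in confocal images, taking cells at random from replicate experiments. What you want is a higher phospho-to-total ratio than in the unstimulated well. A parallel blot using that same phospho-antibody will tell you whether you can skip the microscope next time.

For the spheroids, ordinary HUVECs will do. Use 500 ng/ml for 24 hours and leave aprotinin out of the fibrin, since it suppresses the response. Check that ANGPT1 enlarges lumens, and credit an effect to TIE2 only if knocking the receptor down suppresses it.

Take forward every candidate that is positive on either the blot or the junctional stain.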